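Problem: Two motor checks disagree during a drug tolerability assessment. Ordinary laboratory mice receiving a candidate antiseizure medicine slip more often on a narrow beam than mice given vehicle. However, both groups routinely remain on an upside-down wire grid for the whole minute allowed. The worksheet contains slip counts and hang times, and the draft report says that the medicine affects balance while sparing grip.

Likely cause: Both groups are at the time limit on a task that requires no movement. An affected mouse may stay up by keeping still, hooking its hind paws over the wires and curling its tail around them. The beam slips give reason to suspect that the grid is missing something.

Check: Record the grid test with feet and tail in view, and compare hooking, wrapping and time in motion. This behavior is described from limited observations in mutants, so verify it in dosed animals.

Remedy: At the same interval after dosing, hang each mouse from a 3 mm metal rod spanning about 90 cm between posts, around 60 cm above a soft surface. Run three trials with a 60-second maximum. Log fall time, hind paw placement and travel, and score reaching a post as success. Analyze each trial, censoring successes when there are many. Most vehicle mice should succeed with practice.

Reporting: Remove the claim that grip is spared. Rod failure would show impairment, but would not by itself distinguish weakness from incoordination or sedation.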